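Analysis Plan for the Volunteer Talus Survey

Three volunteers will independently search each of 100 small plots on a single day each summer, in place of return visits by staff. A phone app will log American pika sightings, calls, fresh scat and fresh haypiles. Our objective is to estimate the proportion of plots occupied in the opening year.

The app will store each sign as present or absent per volunteer and plot, with every observation graded unambiguous (such as a sighting) or ambiguous (such as a call). A pooled analysis alone would conceal model dependence, since sign-specific true and false detection probabilities reduce estimated initial occupancy by around a quarter. We will therefore fit two sign-specific models. One will permit detections only at occupied plots. The other will also estimate each ambiguous sign's detection rate at empty plots. As neither has been shown to be more accurate, we will present both as primary results.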